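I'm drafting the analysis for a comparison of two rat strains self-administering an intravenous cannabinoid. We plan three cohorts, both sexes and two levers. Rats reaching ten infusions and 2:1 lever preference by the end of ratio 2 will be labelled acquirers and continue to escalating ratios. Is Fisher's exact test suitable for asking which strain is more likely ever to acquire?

It is, but your labels answer "ever" with an early snapshot, which lumps the tardy with the incapable. Sulfonamide-resistant bacteria get missed this way, because their colonies surface days after plates are normally read.

Lever preference could be your slow colony. On nicotine, some rats with substantial intake discriminate only at higher ratios, probably because cheap infusions require little selectivity. If cannabinoids are similar, you'd exaggerate the slower strain's shortfall.

Replace the ten infusions with the upper 95% confidence limit of mean intake in concurrent, same-strain vehicle controls. Let every rat above it enter escalation, and label those newly reaching 2:1 as late acquirers. Run your test with them included, and show the early counts alongside to see whether timing mattered.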